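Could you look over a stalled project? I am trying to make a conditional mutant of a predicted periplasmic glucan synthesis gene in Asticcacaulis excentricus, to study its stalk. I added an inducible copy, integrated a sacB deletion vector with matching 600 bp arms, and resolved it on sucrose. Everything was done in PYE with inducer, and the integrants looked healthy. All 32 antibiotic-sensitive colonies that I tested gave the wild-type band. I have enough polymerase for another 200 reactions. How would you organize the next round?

Colony PCR counts only the recombinants that survived every stage of construction, so equal arms do not guarantee equal recovery. For n independent colonies and deletion frequency f, the chance of finding none is (1−f)^n. Your result puts f below roughly 9%, and it could be near zero. Save the polymerase and change the medium first.

In the related Caulobacter, OpgH depletion strains can fail to emerge on PYE yet be built on M2G, and afterward they grow normally on either with inducer. Low osmolarity is a plausible but unconfirmed cause, and your species needs its own test.

Check that your parent grows on M2G, adding any vitamins it requires. Then restart from introduction of the deletion vector, with M2G and PYE side by side. Keep each lineage in its own medium, always induced, through recovery, selection, outgrowth, sucrose plating and patching. Expect minimal plates to need three to five days or more.

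Test about 24 resolved colonies from each lineage, and check any deletions for inducer dependence. If neither yields one, investigate whether your added copy complements.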